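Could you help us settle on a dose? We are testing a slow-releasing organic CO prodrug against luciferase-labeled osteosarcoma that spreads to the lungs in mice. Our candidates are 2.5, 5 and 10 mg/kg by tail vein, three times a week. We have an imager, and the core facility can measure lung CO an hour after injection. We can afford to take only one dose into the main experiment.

Most people would pick whichever dose raises lung CO, but the lung's large, variable endogenous pool can mask an effective dose. Instead, run a three-week tumor pilot, starting with six mice per group, comparing each dose with its matched CO-depleted product. Image weekly and compare log-signal slopes using generalized estimating equations clustered by mouse. Commit beforehand to the lowest tolerated dose that slows growth meaningfully, with the slope difference's 95% interval below zero. Advance it even if lung CO stays flat. That reading should count only once it demonstrably tracks response in your model.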